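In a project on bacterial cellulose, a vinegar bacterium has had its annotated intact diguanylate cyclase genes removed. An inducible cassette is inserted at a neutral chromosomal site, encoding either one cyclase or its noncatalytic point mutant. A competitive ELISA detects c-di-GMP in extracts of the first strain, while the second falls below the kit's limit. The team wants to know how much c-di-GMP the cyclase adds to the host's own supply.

Each ELISA value arises from synthesis and breakdown throughout the cell, including any changes that the introduced protein causes without catalysis.

**Which strain reveals the host's own supply?**

The team needs the deletion host with an empty cassette, the chromosomal equivalent of empty vector. A noncatalytic cyclase can suppress an almost normal pool until it is undetectable. Evidence is sparse and conflicting, so they should compare both controls themselves.

**How is the added amount calculated?**

They grow all three strains and empty-cassette wild type with matched inducer, selection and growth phase, then subtract the empty-cassette host's value from the active strain's. Subtracting the mutant could inflate the answer. If only the mutant is undetectable, its fold decrease is at least the baseline divided by the kit's limit.

**Where could leftover c-di-GMP originate?**

A pseudogene may still yield a catalytic domain encoded after its premature stop. They should confirm the pool by LC-MS/MS, express candidates against empty and domain-lacking controls, then delete positives and compare with the immediate parent.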